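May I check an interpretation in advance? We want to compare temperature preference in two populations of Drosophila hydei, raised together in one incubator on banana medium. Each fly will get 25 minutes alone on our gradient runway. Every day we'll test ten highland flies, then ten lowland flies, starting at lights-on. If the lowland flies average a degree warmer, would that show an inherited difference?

Your two samples also differ in when they are measured, and lengthy turns make that gap large. Any daily cycle in the trait then becomes inseparable from the comparison you care about.

The lowland flies would run over four hours later. D. melanogaster prefers warmer temperatures as the day passes, and if your species shares that pattern, identical populations could give your predicted result. You couldn't yet call it inherited.

I suspect you can shrink the session considerably. Tested singly, D. melanogaster settles within about three minutes, and one reading then is much like one at 10–20. We don't know why, so I can't promise it for D. hydei. Compare 3, 10 and 20 minutes, beginning with about a dozen flies per duration at matched hours, and include both populations. Any drift should be small beside your one-degree difference, and you may need more flies to establish that.

If it is, take one reading at three minutes and alternate highland with lowland, fitting all 20 into two mid-afternoon hours. Otherwise, keep that window and alternation, and spread longer trials over more days.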